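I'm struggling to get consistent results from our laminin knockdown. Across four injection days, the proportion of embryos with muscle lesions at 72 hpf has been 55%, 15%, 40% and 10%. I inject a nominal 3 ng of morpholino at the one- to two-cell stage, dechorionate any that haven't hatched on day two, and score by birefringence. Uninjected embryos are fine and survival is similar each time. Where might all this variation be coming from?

My first suspect is the delivered dose, since small differences matter with a partial knockdown. In order, I'd check these:

- Bolus size varies between needles. Calibrate each in oil on a micrometer (1 nl is about 124 µm across), recheck periodically, and use a fluorescent tracer to discard poorly injected embryos.
- Movement varies. Laminin-deficient fibers tear with use, so hatching time and handling matter. Gently dechorionate everyone at 24 hpf and standardize temperature and density.
- Morpholino can come out of solution. Heat it at 65°C for ten minutes before use.
- Birefringence depends on orientation, so score blind with embryos flat and aligned.

To separate these, inject one clutch with 2, 3 and 4 ng, then leave half of each group quiet and make half swim before scoring. If variation persists, compare parent pairs or switch to a mutant.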